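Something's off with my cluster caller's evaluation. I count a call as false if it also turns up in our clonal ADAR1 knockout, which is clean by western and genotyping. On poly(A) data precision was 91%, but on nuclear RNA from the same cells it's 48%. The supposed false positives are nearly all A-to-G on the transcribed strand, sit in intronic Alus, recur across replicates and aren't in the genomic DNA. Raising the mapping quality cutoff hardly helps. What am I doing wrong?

Your caller is probably finding real ADAR2 editing, which your evaluation counts as false. An ADAR1 knockout retains ADAR2, which can edit Alu clusters widely in nuclear pre-mRNA, and poly(A) selection would hide this by removing most introns. Reproducible, strand-correct A-to-G changes absent from DNA are just what real editing looks like.

ADAR2's contribution varies and may be small in some lines, so check it in yours. I'd do the following, in order:

1. Run the caller on the other eleven mismatch types with identical filters. Their counts give a rough artefact background, and a large A-to-G excess in the knockout supports editing. Leave T-to-C out of that estimate, since it can reflect antisense editing.

2. Check ADARB1 expression in the knockout, along with editing at known ADAR2 targets such as FLNA or CYFIP2, if expressed.

3. Relabel calls as ADAR1-dependent, persisting in the knockout, or unresolved for lack of coverage. Require about 20 to 30 knockout reads per site, and more for weak editing, before calling anything absent. Report precision as bounds, counting persistent calls first as false and then as true.

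4. Rebuild the negative control from nuclear RNA of an ADAR1/ADAR2 double knockout at matched depth, where the A-to-G excess should vanish. Start by accepting clusters whose editing falls at least 85% from parental, counting unchanged ones as false and leaving the rest ambiguous. Without a new line, RNA transcribed in vitro from genomic amplicons is a good alternative. Avoid cDNA templates, which preserve edits as G.

For a quick experimental check, knock down ADARB1 in your existing clone and sequence about 20 disputed clusters as amplicons. Inspect any that don't drop for paralogous mapping. Meanwhile, don't tune the caller against the 48%, or you'll train it to reject real sites.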